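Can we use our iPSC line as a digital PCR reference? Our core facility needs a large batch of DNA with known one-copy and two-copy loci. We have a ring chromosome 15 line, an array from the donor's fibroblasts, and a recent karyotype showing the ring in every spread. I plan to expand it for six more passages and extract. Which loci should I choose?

Choose them after you have arrayed the final batch. Rings can lose or duplicate segments in iPSCs and still look like rings, so your two reports cannot certify that DNA.

Run a SNP copy-number array on the extract itself. Convert each segment's log2 ratio L using C = 2 × 2^L, calibrate against known regions, and pick loci that fit one or two copies within noise. Reject intermediate values. Even the original deletion can return to two copies if cells drop the ring and duplicate the normal homologue. Repeat this for every new batch.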